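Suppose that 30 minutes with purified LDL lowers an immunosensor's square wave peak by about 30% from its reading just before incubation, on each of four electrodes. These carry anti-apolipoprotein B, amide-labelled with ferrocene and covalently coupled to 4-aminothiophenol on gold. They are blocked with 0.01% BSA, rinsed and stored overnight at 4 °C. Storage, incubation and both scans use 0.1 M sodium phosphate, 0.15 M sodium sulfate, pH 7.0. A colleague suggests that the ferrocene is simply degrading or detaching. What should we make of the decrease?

The colleague's explanation requires roughly 30% of the active label to disappear during one half-hour incubation and a pair of scans, so the question is whether either route could be that fast.

Degradation mainly affects ferrocenium, the oxidised form, which is vulnerable to nucleophilic attack and can decay during prolonged cycling, particularly in chloride media. Here the label spends storage and incubation as neutral ferrocene, which is stable at pH 7, and is oxidised only for seconds during a scan. The electrolyte is also free of chloride. Phosphate does not make ferrocenium indefinitely stable, so a small loss per scan is possible, but losing nearly a third between consecutive readings is unlikely.

Detachment would require cleavage of amide bonds, loss of the gold-bound thiol or release of adsorbed antibody. Amides do not hydrolyse appreciably under these conditions, and thiol desorption is slow in neutral buffer at ordinary ferrocene potentials. Loosely held antibody has already had a rinse and an overnight soak in which to leave. Because the baseline was taken just before incubation, those earlier losses do not count towards the decrease. Warming from 4 °C might release a little more, but hardly 30% in half an hour. The unchanged buffer also removes a shift in pH or electrolyte as an explanation.

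LDL binding, by contrast, readily accounts for an effect of this size. An insulating particle about 22 nm across, captured on the labelled antibody, restricts label motion and counterion access and so lowers the square wave peak.

The decrease is best read as LDL binding at the antibody layer, with degradation or detachment making at most a minor contribution. An electrode incubated in buffer alone on the same schedule would quantify that contribution and should show a much smaller change.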